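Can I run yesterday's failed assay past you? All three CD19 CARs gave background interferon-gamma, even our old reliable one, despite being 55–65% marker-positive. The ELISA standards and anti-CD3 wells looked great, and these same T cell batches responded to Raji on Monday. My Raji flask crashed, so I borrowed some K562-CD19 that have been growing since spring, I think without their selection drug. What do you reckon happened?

My bet is that the borrowed K562s have lost CD19. Months without selection can let silenced or negative cells take over. Your standards and anti-CD3 wells clear the ELISA and general T cell health, and Monday's result shows the CARs work.

Stain that flask for CD19 with a viability dye today, using parental K562 as the negative and any B cell line or PBMC B cells as the positive. A mostly negative or dim population gives you the answer. If it's completely negative, you may also have been handed the wrong line. Either way, thaw an early vial, confirm CD19 and restore selection once it recovers. Without a vial, sort any remaining positive cells, since the drug alone may not restore expression.

If CD19 is bright, consider unhealthy targets or a plating error, so check viability, counts and mycoplasma.

For the repeat, plate 50,000 CAR-positive cells with 50,000 targets in 200 µL for 18 to 24 hours, washing out the selection drug first. Include untransduced T cells, parental K562 and anti-CD3, plus fresh Raji or NALM-6, which can also replace the K562-CD19 altogether. If those fail too, restain the T cells for the CAR itself.

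Once you have good targets, freeze a dozen vials and make a CD19 stain part of each assay setup.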